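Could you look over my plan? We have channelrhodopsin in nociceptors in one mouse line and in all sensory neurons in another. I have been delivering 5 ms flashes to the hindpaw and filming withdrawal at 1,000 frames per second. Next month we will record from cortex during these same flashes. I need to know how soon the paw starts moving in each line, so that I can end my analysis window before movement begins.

These latencies arise when a flash fires many afferents almost together, and the volley travels to the spinal cord and drives the leg muscles. The sharp onset gives you a precise time zero.

That synchrony becomes a drawback when you want to know whether two lines differ in sensory processing generally, because lines that look alike under pulses may separate under slowly rising light. Your cortical recordings, however, will use the very flashes you are timing. A ramp latency would describe a stimulus you will never deliver in those sessions, so carry on with pulses.

Mount the light, and match the intensity and spot size to the recording sessions. Synchronize the camera to the LED trigger, then count frames from light onset to first movement. Plot the latencies for each mouse. If they form fast and slow clusters, report the proportion and timing of each, since an overall mean could fall between them. End your window before the earliest movements, and keep filming during the recordings to confirm that it remains free of movement.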